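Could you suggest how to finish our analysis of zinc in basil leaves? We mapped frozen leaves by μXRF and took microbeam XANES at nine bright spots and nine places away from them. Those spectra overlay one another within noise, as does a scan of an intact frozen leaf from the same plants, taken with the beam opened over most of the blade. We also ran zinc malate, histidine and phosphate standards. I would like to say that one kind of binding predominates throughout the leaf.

Fit all your spectra with the same standards on a single energy calibration, and write up the shared result as you intended. Calibration deserves the most care, because the zinc histidine edge sits only about 1 eV below that of malate.

I would hesitate if your only evidence were the likeness of the two sets of small spots. Places away from hotspots often give clean spectra because they are still moderately loaded, so both sets can miss a large dilute pool with a different ligand. Your wide-beam scan includes that dilute zinc in proportion to its amount, and it matches. The leaf was also intact and frozen, so grinding cannot have altered it. Your points are representative, and you need no further beamtime for this claim.

Normalize the spectra consistently, run linear combination fits over one energy window, and inspect the residuals. Quote the wide-beam fractions for the leaf, with uncertainties, and show the eighteen points as evidence of spatial consistency. If malate leads, call it malate-like, since citrate and hydrated zinc can look much the same.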